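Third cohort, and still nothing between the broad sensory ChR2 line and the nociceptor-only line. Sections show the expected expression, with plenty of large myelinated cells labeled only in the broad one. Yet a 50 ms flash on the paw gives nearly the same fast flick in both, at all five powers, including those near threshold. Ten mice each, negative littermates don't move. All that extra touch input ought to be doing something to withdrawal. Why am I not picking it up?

Most likely, the flash is hiding the difference. Abrupt light at any effective power synchronizes nociceptors, triggering a similar reflex in both lines. Under a slow ramp, nociceptor-only mice tend to withdraw promptly and consistently, while broad-line mice vary from prompt to very late. Touch fibers may get time to inhibit nociceptive signaling, though that is untested and your lines may differ.

Before adding mice, mount the light and program a 15 second linear ramp, ending at withdrawal. Pilot a slope that makes the faster line withdraw in 1 to 2 seconds, and use it throughout. Give at least seven ramps per mouse, at least two minutes apart, counterbalanced with pulses. Compare each mouse's median latency and variability (SD/mean), keeping nonresponses as censored. Confirm that the paw stays lit, and ramp negative littermates to exclude heating.

- Your scoring may miss the difference. Rescore existing videos blind for licking, guarding and shaking over the next 10 to 30 seconds, since later withdrawal need not mean less pain. Then try 1 to 5 ms pulses filmed at 500 to 1,000 frames per second, comparing response probability, latency and paw height by mouse.
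- The touch fibers may not be firing. Check for EYFP in paw skin endings. The decisive test is recording a light-evoked A-beta volley from the nerve or dorsal root.
- One flash may provide too little touch input. Rapidly adapting afferents often fire just once or twice at light onset, so try 5 ms pulses at 10 to 20 Hz for a few seconds.

If the lines still match, pair near-threshold light with gentle vibration in the nociceptor line, interleaving light-only and vibration-only trials. That lets you control timing and avoids expression differences between lines. If touch fibers are firing and this also changes nothing, accept that they contribute little to this reflex under your conditions.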